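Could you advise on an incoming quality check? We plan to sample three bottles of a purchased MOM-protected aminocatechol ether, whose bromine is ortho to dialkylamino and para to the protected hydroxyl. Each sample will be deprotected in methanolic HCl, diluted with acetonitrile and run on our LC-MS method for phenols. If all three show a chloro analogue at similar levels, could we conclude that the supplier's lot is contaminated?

No sample reaches your detector without first undergoing a reaction, and that limits what you can say. Whenever preparation can transform the analyte in more than one way, the original form is undercounted and new forms get credited to the source. In plant splicing assays, PCR can produce a spliced-size peak from entirely unspliced template, probably because of hairpins. Repeating the assay simply repeats the peak.

Your three bottles would likewise share one treatment, with hot spots for reaction on a very electron-rich ring and plenty of chloride available. Their agreement could lead you to reject a good lot.

HCl can replace bromine with chlorine in this substitution pattern, and can also remove it outright. Probably acid protonates the carbon bearing bromine, and chloride carries the bromine off, forming a chlorinating mixture. Use HBr, keeping all chloride sources out. To a 0.1 M solution in dry methanol at −60 °C, slowly add 0.30 mL of acetyl bromide per mmol. Stir for 30 minutes cold and about 12 hours at room temperature, then evaporate to the hydrobromide. Approach the supplier only if the ion 44 units lower, with its 3:1 isotope pair, persists and the untreated ether shows its counterpart.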